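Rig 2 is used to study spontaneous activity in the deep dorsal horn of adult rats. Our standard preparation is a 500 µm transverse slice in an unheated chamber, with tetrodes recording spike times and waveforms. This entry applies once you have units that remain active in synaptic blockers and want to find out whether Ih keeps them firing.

1. If possible, time Ih block under voltage clamp at matching depth, temperature and flow, and use the exposure where it plateaus near completion. Spiking can look stable during partial block.
2. Otherwise, add 10 µM ZD7288 for 90 minutes, retaining the synaptic blockers. Block can take 70–90 minutes, so a customary 15-minute application makes dependent cells look resistant.
3. Compare the last five minutes with the rate just before ZD7288, because earlier windows understate the effect.
4. Repeat step 1 when conditions change, because our default is only thinly supported.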